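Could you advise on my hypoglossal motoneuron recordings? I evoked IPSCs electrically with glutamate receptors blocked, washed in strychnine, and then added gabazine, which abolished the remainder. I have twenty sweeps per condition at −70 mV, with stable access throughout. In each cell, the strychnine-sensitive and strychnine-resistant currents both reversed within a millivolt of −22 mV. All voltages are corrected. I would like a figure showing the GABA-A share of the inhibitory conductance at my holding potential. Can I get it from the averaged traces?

Yes, ordinary subtraction and a ratio of currents will give you that share.

The calculation goes wrong when the two components have different driving forces. In some dialysed neurons, GABA-A and glycine IPSCs reverse 10–15 mV apart and as much as 30 mV below the calculated chloride potential, so a routine holding voltage can make one almost invisible. Such cells need a current-voltage curve for each component and a comparison of slopes. Findings vary between laboratories, and the way to check is to measure both reversals.

You have done so, and both are at −22 mV. Each current is its conductance multiplied by the same −48 mV, which cancels in the ratio. A millivolt of uncertainty changes either driving force by only about 2%.

Proceed as follows.

1. Confirm that the sweeps in each condition come from the period after the drug effect levelled off.
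2. Subtract the prestimulus baseline from each sweep, and average within conditions.
3. Subtract the trace in both blockers from the other two averages to remove the stimulus artefact.
4. Treat the response left in strychnine as GABA-A. Subtract it from control to obtain glycine.
5. Measure mean current over one window for both, such as 4–20 ms after the shock. Their separate peaks may occur at different times and need not add up to the control peak.
6. Calculate I_GABA/(I_GABA + I_gly). In your cells, this equals the conductance fraction at −70 mV.
7. Plot one point per motoneuron, with a group summary, and indicate which cells came from the same animal.

Give the stimulus and window in the legend, since the two components can have different time courses. Include the holding potential and shared reversal so that readers can see why the ratio is valid. You need no further recordings for this figure.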